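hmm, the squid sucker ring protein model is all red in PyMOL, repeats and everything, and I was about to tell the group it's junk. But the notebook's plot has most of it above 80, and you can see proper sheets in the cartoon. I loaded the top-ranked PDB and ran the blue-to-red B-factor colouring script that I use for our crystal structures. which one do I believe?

Believe the plot. AlphaFold stores pLDDT in the B-factor column, where high means confident, so your crystal structure script paints the best regions red.

For the reversed scale, run `spectrum b, red_white_blue, minimum=50, maximum=90`. Most of the model should turn bluish, matching the plot.

You can tell the group it's a mostly confident prediction. Check the predicted aligned error plot before trusting how the sheets pack together, since pLDDT is a local measure and repeats can score well in the wrong fold. Sucker ring proteins also assemble into networks, so a single chain may pair strands that really pair with neighbouring molecules.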